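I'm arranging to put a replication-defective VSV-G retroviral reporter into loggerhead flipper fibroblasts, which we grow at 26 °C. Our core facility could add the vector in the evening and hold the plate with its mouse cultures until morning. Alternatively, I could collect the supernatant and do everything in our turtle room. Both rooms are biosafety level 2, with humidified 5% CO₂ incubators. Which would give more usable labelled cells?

Your choice of room also decides whether a short procedure runs under the conditions native to the cells or those native to the reagent. It feels safest to favour the cells. However, a biological reagent has a working range of its own, and cells can sometimes visit that range briefly even if they couldn't live in it.

Mouse cultures are kept at 37 °C, which suits a mammalian retroviral vector. In your turtle room the fibroblasts would look healthy, but markedly fewer would be labelled, probably because integrase or another vector enzyme is less active in the cool. Whether cells can stand the visit has to be learned for each kind, and loggerhead fibroblasts can. They go on dividing for months, and the great majority keep a normal chromosome count.

Use the core, so that infection happens at 37 °C and growth at 26 °C. Hand over the cells at about 40% confluence, and ask for 2 mL per well of a six-well plate, half filtered supernatant and half medium, with 4–8 µg/mL polybrene. A five o'clock start and a nine o'clock collection gives 16 hours, comfortably within the 12–20 hour window. You might get around a third labelled. Collect the plate on time, change the medium, and put it straight back at 26 °C.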